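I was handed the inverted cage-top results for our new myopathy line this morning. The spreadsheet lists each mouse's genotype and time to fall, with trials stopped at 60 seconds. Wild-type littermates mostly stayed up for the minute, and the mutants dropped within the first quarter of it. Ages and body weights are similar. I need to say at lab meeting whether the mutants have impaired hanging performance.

Calling these times inconclusive would throw away a clear answer. I would distrust the grid if mutants lasted as long as controls, since weak mice can stay up by keeping still and anchoring themselves with hind paws and tail. That would call for scoring their holds and trying a thin rod. These mutants fall early, though, so the grid already exposes their deficit. I'll compare the existing times with a log-rank test, censoring at 60 seconds, plot every animal and report the reduction in hanging performance.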